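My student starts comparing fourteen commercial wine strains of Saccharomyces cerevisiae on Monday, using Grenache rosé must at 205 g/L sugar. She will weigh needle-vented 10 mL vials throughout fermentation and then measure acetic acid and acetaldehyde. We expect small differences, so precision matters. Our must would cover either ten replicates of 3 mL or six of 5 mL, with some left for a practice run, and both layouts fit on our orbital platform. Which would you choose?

Replicates in vials this small agree less well when shaken, probably owing to oxygen entry. Choose 5 mL and use a stationary shelf, the most consistent of these arrangements. On the platform, 5 mL would probably give reduced acetic acid, while 3 mL would give acetic acid and acetaldehyde far exceeding ordinary wine, despite mean CO2 curves like those of larger shaken cultures.

Because other groups' findings are uneven, use the practice run to confirm this. Ferment four strains, six vials each, both stationary and shaken, and compare within-strain coefficients of variation.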